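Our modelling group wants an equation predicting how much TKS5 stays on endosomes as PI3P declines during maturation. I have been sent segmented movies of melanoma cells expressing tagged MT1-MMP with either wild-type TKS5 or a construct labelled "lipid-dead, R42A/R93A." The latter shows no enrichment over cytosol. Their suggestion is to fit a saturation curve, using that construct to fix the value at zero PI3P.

The intercept will govern every late prediction, and this construct cannot supply it. It lacks MT1-MMP association as well as lipid binding. That extra defect comes from R93A, which by itself prevents recruitment while sparing most lipid binding. R42A is the substitution that removes detectable lipid binding, and it leaves association and most endosomal signal in place. Forcing my curve through zero would predict wholesale release where I should expect a modest dip.

I will request both singles, with lipid strips and MT1-MMP co-immunoprecipitations for the full protein and the PX domain, to confirm that split in our line. At a fixed MT1-MMP level, I can then write enrichment above background as E = B + (W − B)f. Here W is wild-type enrichment, B is R42A enrichment, and f runs from one at starting PI3P to zero without it.

Strips can miss weak bilayer binding, so I want B checked against wild type after 15 minutes in 6 µM SAR405. Evidence at native MT1-MMP levels is thin, so B needs remeasuring before we model those cells.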